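A wheat grower would take plain compost to be the harmless control in a zinc experiment. But I read that plants missing a zinc storage transporter draw enough from compost to sterilise their flowers. They give no grain with or without extra zinc, and need washed roots and a nearly zinc-free feed to set seed.

My immunology reading has an echo of this. Cells that haven't been fed a self protein can still excite T cells that recognise it, probably by showing pieces of their own copy. Feeding then adds little. Both times, adding nothing is mistaken for having nothing there.

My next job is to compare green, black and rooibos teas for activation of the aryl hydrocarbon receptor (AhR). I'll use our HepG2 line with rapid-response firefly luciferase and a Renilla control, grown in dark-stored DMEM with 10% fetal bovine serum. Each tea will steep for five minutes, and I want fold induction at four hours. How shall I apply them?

I too have a control surrounded by ingredients chosen for other reasons. If they deliver the input I'm studying, I'll only measure a top-up. The medium is my compost, and vehicle wells are my unfed cells, already signalling. All three teas would look weaker than they are.

What I couldn't guess from analogy is the scale. Even shielded from light, DMEM can put this kind of reporter 200–300-fold above phosphate-buffered saline (PBS), and bovine serum takes off anything from a third to almost the whole signal.

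So I'll seed the day before, rinse gently, and add 100 µL of warm calcium- and magnesium-free PBS containing 10% tea, or 10% water for vehicle. A pilot dilution series will set non-toxic doses. Parallel wells get 10 µM CH-223191, an antagonist that should hardly touch a clean baseline. After four hours I'll check attachment and lyse. I'll then repeat in pure adult human serum and report both rankings, since the winning tea may differ.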